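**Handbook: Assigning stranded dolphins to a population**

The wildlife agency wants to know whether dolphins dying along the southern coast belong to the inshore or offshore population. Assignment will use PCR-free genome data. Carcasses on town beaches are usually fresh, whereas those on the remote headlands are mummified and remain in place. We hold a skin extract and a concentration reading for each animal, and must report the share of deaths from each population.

A hasty estimate could describe mostly the town beaches. Mummified skin may pass a concentration cutoff yet be too fragmented for the library, so headland animals would drop out and could skew the shares.

1. Measure integrity by electrophoresis for every extract, because yield scarcely predicts it.
2. Keep using skin from fresh animals, where it generally performs well.
3. Revisit the mummified animals for deep back muscle, and freeze it at −20 °C without ethanol. This matters most, as it can retain longer DNA than exposed skin or ethanol-stored muscle.
4. Cut enough to extract several times, since muscle gives little DNA and replicates vary.
5. Compare both tissues from the first few animals. Support for muscle is limited and reports conflict, so verify it locally.
6. Choose extracts that meet the provider's integrity, quantity and purity limits. Move fragmented ones to degraded-input libraries so those animals still count.
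7. Confirm host content by shallow sequencing, because microbial reads cannot assign a dolphin.
8. Report unassigned animals by location alongside the shares, so any remaining bias is visible.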